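A PCR band of wild-type size seems to prove that a plant retains an uninterrupted gene. In polyploids, however, primers can copy a related locus once insertions block both true copies, yielding the same band.

Similarly, a growing chromatographic peak seems to show leaves making more taxadiene, a drug precursor. Yet boosting the enzyme HMGR raises a native compound with nearly identical retention and shared ions.

Both impostors pass because they appear where something else was expected.

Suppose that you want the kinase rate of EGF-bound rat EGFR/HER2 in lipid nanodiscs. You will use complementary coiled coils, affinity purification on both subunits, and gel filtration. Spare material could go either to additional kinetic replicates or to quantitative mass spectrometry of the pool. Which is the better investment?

| Position observed | Expected | Possible impostor |
|---|---|---|
| PCR band | Intact gene | Related locus |
| Retention time | Taxadiene | Leaf compound |
| Dimer peak | EGFR/HER2 | EGFR homodimer |

Replicates would only sharpen a rate biased towards that of any homodimer present.

Choose mass spectrometry. In detergent, on limited evidence and for unknown reasons, this purification can leave the two dimers roughly equal, so nanodiscs need checking. If only these species occur, a molar EGFR:HER2 ratio R gives a heterodimer fraction of 2/(R + 1). To separate their contributions, try replacing EGFR's dimerization arm, which disrupts homodimers but spares HER2 binding and phosphorylation, and verify the resulting composition with your rat proteins.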